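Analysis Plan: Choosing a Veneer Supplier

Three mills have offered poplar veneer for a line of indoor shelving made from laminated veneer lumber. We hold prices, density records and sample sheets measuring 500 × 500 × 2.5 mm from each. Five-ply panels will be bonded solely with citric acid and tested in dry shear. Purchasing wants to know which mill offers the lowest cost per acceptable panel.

A rushed ranking could blame a mill for rejects caused by our own assembly. Poplar coated equally on both sides of a joint is liable to delaminate, so costing will use panels in which each coated face meets uncoated wood.

Four sheets per panel will receive 33.5 g of 50% acid solution (134 g/m²), on their marked top faces only. After six hours of drying at 60 °C, they will be stacked face up, grain parallel, beneath an acid-free sheet. The 180 °C cycle will run for 5 minutes at 1.5 MPa, 10 at 3.0, 2.5 at 1.5 and 2.5 at 0.5.

A panel passes if its edges are intact and its dry shear is at least 1 N/mm². We will audit failures for flipped sheets and overspray, then divide each mill's total panel cost by its number of passes.

Because the coating rule has only qualitative support, we will verify it on each stock with identically processed replicates given a one-face dose, that dose shared between faces, or twice that dose shared.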